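Why might a badly weakened system look healthy?

Blood platelets given a little myosin inhibitor pull far less hard on the surface beneath them, but spread into their usual shape. Building that shape probably takes only a small share of the motor protein's normal activity.

Likewise, a bacterial signaling kinase can be severely slowed by a mutation while the reporter gene it controls behaves normally. The remaining activity is enough for a full response. Both readouts top out long before the activity does.

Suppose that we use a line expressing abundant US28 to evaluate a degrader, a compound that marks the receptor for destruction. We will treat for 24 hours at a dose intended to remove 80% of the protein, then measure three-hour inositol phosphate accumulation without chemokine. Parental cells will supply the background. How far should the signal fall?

Again, a partial loss is being judged by a distant consequence.

| Part | Platelets | Bacteria | This plan |
|---|---|---|---|
| Intervention | Inhibitor | Mutation | Degrader |
| What falls | Force | Kinase activity | Receptor amount |
| What holds up | Shape | Reporter | Inositol phosphate |

The signal should fall by much less than 80%, so an effective degrader could be rejected as a weak one.

US28 needs no agonist to behave as though it has spare receptors, probably because a downstream step saturates. Losing 90% leaves about half the signal, and a blank blot doesn't mean silence. Estimate the remaining signal as S = R(1 + K)/(R + K), where R is the remaining protein fraction and K is provisionally 0.1. For R = 0.2, expect a fall of only about a quarter. Measure degradation directly, using blots with a lysate dilution series, and fit your own K from protein and signal across a wide dose range.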